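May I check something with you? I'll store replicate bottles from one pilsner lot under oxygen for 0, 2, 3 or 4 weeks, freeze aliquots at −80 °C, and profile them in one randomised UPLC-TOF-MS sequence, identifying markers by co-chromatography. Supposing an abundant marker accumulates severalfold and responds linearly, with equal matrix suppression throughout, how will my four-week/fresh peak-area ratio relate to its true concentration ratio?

A marker's peak area is its concentration multiplied by the instrument's response factor and by the fraction of signal that survives matrix suppression. With a proportional response and equal suppression, both factors cancel when the same compound is compared between two samples. An absolute calibration is therefore unnecessary for a fold change.

Sensitivity could drift during the sequence, but randomisation prevents that drift from systematically following storage time. A change of roughly 10 to 20% across the run would mainly add scatter, and could neither create nor conceal a severalfold rise.

The fresh aliquots may also spend four weeks longer in the freezer than the final ones. Any marker formed there would enlarge the denominator and compress the ratio. At −80 °C, however, oxidation should be negligible beside that in liquid beer held under oxygen, and brief thawing and autosampler waits are small exposures compared with four weeks of storage.

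Finally, a fresh peak close to the background would make the ratio sensitive to integration error. An abundant marker that rises only severalfold should already be well above that level in the fresh beer, so this is unlikely to matter.

The four-week/fresh peak-area ratio should therefore equal the true concentration ratio within ordinary measurement error. A fourfold accumulation, for example, should give about four times the area. This holds for that marker across the samples, although absolute concentrations or comparisons of amounts between different markers would require calibration.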